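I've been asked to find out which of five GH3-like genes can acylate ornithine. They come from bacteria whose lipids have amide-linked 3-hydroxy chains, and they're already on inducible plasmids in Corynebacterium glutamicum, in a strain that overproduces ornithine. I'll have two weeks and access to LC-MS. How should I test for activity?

The obvious worry is too little ornithine, but an overproducer takes care of that. What I can't vouch for is the other half of the reaction. If I simply extract cells, I'm borrowing a substrate from their metabolism, and a poorly stocked host can make a competent enzyme look useless.

In E. coli, an active GH3-like enzyme can make nothing detectable, probably because free fatty acid is scarce. For Corynebacterium that's only a suspicion, but it could cost me real hits. Product in supplemented lysate, with none in the same culture's lipids, would show that this host hides activity too.

I'll therefore start with crude lysates, including empty vector, and save some cells for that comparison. Reactions get ornithine, 5–10 mM ATP, 10 mM MgCl₂ and fatty acid sonicated with Triton X-100, at pH 8 and 30°C for an hour. Because the natural lipid's hydroxy acid can give a much weaker signal than a plain chain, every candidate gets palmitate in one tube and the hydroxy acid in another.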